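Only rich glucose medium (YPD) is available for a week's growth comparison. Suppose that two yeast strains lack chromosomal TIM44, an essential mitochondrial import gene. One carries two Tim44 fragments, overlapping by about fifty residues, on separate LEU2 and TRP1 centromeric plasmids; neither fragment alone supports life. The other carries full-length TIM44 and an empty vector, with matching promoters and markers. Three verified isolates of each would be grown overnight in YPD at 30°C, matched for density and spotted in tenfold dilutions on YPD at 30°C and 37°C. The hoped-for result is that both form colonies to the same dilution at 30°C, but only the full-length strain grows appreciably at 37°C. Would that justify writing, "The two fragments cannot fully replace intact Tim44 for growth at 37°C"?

A spot records whether a deposited cell can divide enough times to make a visible colony, so the question is whether anything other than inadequate Tim44 function could stop the fragment strain at 37°C alone.

Plasmid loss comes to mind first, because YPD does not select for LEU2 or TRP1. However, neither fragment supports life alone, so cells that lose either plasmid stop contributing, and the growing population keeps both. Needing two plasmids has a cost, but centromeric plasmids are typically lost at a few percent per division or less. Even several times that rate would leave colonies growing, rather than erase them across tenfold dilutions. The control can lose its empty vector, but YPD supplies the missing nutrient, and becoming auxotrophic should not confer heat tolerance.

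The overlap is more interesting. Fifty residues correspond to about 150 base pairs, enough for occasional recombination to rebuild intact TIM44. Could the growth at 30°C then come from full-length protein? If it did, those cells should also grow at 37°C, as your control does. Recombination could therefore hide a defect or produce a few papillae, but it would not explain a population that plates fully at 30°C and fails at 37°C.

A sparse or dead inoculum would show on the 30°C plate, an overheated incubator would affect the control too, and a chance temperature-sensitive mutation is an implausible explanation for three isolates behaving alike. The fragments might be less abundant, fold poorly or come apart when warm, but each of those is a way of failing to replace the intact protein under matching promoters. Your sentence does not choose among them. Finally, glucose cannot make Tim44 dispensable, since mitochondrial import is essential even during fermentation. It might conceal a milder respiratory defect at 30°C, but you claim nothing about that.

So yes, the hoped-for result would justify your sentence for these constructs on YPD. Run the comparison as planned.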